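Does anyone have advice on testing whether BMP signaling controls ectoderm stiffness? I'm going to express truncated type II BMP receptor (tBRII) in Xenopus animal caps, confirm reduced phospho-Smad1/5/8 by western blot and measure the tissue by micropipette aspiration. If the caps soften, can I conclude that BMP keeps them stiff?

Best answer: You need another blot first, because tBRII knocks down Activin/Nodal signaling too, and either loss could be behind any softening. Probe stage 15 lysates for phospho-Smad2 as well, using tracer-only caps as the baseline. Results are mixed across labs, so test your actual dose. If both signals fall, reducing the RNA is worth trying, although it may never separate them. You can also switch to 20 µM dorsomorphin and recheck both. Credit BMP alone only if phospho-Smad2 holds, and otherwise attribute the softening to a treatment that inhibits both pathways.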